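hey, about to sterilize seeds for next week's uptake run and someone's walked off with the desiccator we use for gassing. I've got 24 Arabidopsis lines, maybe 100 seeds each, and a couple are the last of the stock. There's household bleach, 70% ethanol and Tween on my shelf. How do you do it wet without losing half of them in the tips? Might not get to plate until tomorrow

Use 1.5 ml tubes, eight lines at a time. Give them 1 ml of 70% ethanol for one minute, then 1 ml of 20% household bleach with 0.05% Tween for seven minutes, inverting occasionally. Rinse five times with sterile water.

To keep your seeds, pulse spin before each change, put a 10 µl tip over your blue tip and leave about 50 µl behind. Empty it into a clean tube so you can recover strays.

Tomorrow is fine for plating. Leave them in sterile water or 0.1% agar at 4°C in the dark, which counts toward their two to three days of stratification, then plate with a sterile cut tip.

Do the precious lines last, once you've got the knack, and keep half their seed dry.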